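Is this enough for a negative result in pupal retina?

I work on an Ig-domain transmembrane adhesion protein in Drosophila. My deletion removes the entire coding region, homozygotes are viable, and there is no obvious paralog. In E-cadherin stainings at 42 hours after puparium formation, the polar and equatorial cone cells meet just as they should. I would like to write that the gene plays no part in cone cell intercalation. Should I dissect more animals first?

Spend those dissections on clones. Even a perfect null can look normal if junctions respond to adhesion relative to their neighbors, because every cell has lost the same thing.

Recombine your deletion onto an FRT chromosome and induce small, marked clones with FLP. In each ommatidium, genotype all four cone cells and both primary pigment cells. Loss in those surrounding cells can matter more than loss in the quartet itself.

Keep separate tallies for anterior/posterior, polar/equatorial, and pigment cell loss, splitting each by one or both cells mutant. At your current time point, call each quartet unchanged, stuck at a four-way vertex, completed, or missorted. Report defective over total for each category, alongside wild-type ommatidia from the same retinas and your homozygotes. Lumping categories together can wash out a strong effect. Then see whether any sensitive positions fit your protein's localization.

The precedent rests on Roughest and Hibris, so your protein may behave differently. If you skip clones, say that intercalation completes in homozygotes and that a role depending on differences between adjacent cells has not been examined.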